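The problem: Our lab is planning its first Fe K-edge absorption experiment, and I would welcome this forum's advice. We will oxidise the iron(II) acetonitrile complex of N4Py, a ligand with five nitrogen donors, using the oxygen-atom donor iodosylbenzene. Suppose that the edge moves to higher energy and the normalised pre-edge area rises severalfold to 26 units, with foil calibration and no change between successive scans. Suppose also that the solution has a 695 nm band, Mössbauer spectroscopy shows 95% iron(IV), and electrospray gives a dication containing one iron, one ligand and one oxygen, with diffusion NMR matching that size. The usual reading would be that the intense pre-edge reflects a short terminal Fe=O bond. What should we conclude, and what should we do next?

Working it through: The usual reading assumes that a short terminal oxo is what breaks the symmetry at iron. Pre-edge intensity mainly reports mixing of 4p character into the 3d orbitals, so it does not measure a bond length directly. Could another structure produce it in your sample?

The strongest candidate is an oxo-bridged diiron(III) complex, a common product of such oxidations, whose short bridging bonds also strengthen the pre-edge. However, Mössbauer spectroscopy showing 95% iron(IV) leaves far too little ferric material to explain 26 units. A bridged iron(IV) dimer could fragment in electrospray to give your ion, but it would diffuse as a larger species, and your diffusion NMR matches the monomer.

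An iodosylbenzene adduct could likewise shed iodobenzene in the spectrometer and masquerade as an oxo. Yet it would be expected to contain iron(II) or iron(III), as would a complex with the oxygen inserted into the ligand. Both conflict with the Mössbauer result. Loss of ligand arms could raise the intensity by lowering the coordination number, but that leaves you explaining how neutral nitrogen donors support iron(IV) in a dication without an oxo. A hydroxide would have the wrong mass and charge.

That leaves the measurement itself. Foil calibration secures the edge shift, and unchanged scans argue against progressive photoreduction. Damage completed before the first scan would tend to lower the edge and weaken the pre-edge, the opposite of what you describe.

Meanwhile, a neutral ligand, iron(IV) and one oxide give exactly the observed charge. As a matter of known chemistry, the band near 695 nm is characteristic of the N4Py iron(IV) oxo complex, and your pre-edge area is typical of this class.

With those results, I would be very confident in concluding that you have mononuclear [Fe(IV)(O)(N4Py)]2+, and that its short terminal Fe=O bond accounts for the intense pre-edge. The assignment needs no further control, so run the experiment as planned and report that interpretation with the supporting measurements.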